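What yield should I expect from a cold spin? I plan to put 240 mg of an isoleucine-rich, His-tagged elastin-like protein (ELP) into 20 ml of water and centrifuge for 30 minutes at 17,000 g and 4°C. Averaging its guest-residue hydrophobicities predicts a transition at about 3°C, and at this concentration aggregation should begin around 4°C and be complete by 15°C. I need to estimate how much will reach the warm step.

Best answer: Notice that one calculated temperature is standing in for a process that takes about eleven degrees to finish. Treating a gradual change as a switch makes everything seem soluble on one side and lost on the other. Near its beginning, only some material has aggregated, and a centrifuge removes more as time passes, probably by catching progressively slower particles.

Taking the calculated 3°C literally, you would predict an empty supernatant and perhaps never try. Judging by a clear solution, you might count on all 240 mg. The first forecast is much too low and the second too high.

An ELP that has only started aggregating remains largely in the supernatant, with a loss that depends on spin length. Pencil in about 155 mg for your 30 minutes, or about 190 mg for a brief spin. These are rough figures from one protein, so measure yours in both fractions by densitometry and use input × (1 − fraction pelleted).

I would begin at 2 minutes and extend only if contaminants persist. Don't count on cooling to 2°C or modest dilution, which reportedly don't help. And cut the time before you add urea to chase the remainder, because at 4 M the protein may no longer precipitate at any convenient temperature.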